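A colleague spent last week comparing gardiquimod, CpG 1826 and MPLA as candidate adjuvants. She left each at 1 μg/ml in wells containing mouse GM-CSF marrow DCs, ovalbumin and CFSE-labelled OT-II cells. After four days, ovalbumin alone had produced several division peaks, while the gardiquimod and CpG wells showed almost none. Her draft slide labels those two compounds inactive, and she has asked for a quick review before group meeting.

The label is not justified. An inactive compound would leave division at the ovalbumin baseline, so a fall below it suggests suppression. TLR7 and TLR9 agonists make these DCs release both nitric oxide and PGE2, which stall and can kill T cells.

She should repeat every condition, including antigen-free controls, with four treatments present from plating: solvent, 40 μM L-NMMA, 10 μM indomethacin, and the two drugs combined. The combination matters most. Blocking NO synthase alone leaves PGE2 acting and restores little, which could wrongly persuade her that nothing was being suppressed. Extra IL-2 will not fix it either.

On day four she should collect CFSE profiles, live counts and dead CD4 fractions, and assay nitrite and PGE2. Each response should be divided by the ovalbumin-only response under the same treatment, because the drugs lift that baseline too.

The revised slide should show rescued stimulation beside uninhibited suppression. The best rescued compound may expand T cells less well in mice than a less suppressive one. Evidence for that link is thin, so she should check by immunising and counting around day eleven.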